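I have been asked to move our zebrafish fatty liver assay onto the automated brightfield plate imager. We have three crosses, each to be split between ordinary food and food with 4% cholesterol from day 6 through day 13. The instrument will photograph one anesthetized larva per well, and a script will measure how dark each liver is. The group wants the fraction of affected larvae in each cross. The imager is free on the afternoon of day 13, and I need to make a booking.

That slot is too early, because the larvae will just have eaten. The imager sees light scattering by lipid droplets just as a microscope does, and the opacity strengthens over two days without food. I could miss a quarter to a third of the responders, however good the script is. Would day 14 do? One day of fasting gains little, so I need about 48 hours.

I will book 11:00 on day 15. That means a last meal at 09:00 on day 13, a transfer of both diet groups to clean water at 11:00, and no food afterward. I must lock illumination, exposure and white balance. The script should divide mean liver gray value by that of adjacent muscle, with lower ratios meaning darker livers.

Starvation can itself cause steatosis, so I need the equally fasted controls to stay clear, and I will confirm lipid in a subset with Oil Red O. The timing rests on limited evidence, so I will also follow a few larvae by hand at 0, 24 and 48 hours. My report will say fasting-associated steatosis and give the fast's length.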